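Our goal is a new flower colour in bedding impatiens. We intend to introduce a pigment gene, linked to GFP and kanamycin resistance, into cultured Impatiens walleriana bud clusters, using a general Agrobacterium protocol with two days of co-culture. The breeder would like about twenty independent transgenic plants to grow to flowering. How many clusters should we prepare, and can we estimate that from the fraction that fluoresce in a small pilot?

The number of clusters needed equals the plants wanted divided by the yield per cluster. That yield depends on the procedure, so the procedure has to be settled first.

These clusters show no GFP expression after one or two days of co-culture. Your pilot would put zero in the denominator and make the project look impossible. After six or seven days, roughly 30% express the marker. Why should they need so long? The reason is unknown, and choosing the schedule does not depend on finding it.

Co-cultivate for six days. Barely damp filter paper without agar, at 24°C in darkness, is a workable support, with checks for drying and overgrowth. Then transfer to shoot induction medium with 250 mg/L carbenicillin and 50 mg/L kanamycin. Pick out fluorescent shoots, and elongate and root them under selection.

For the denominator, use confirmed plants, because fluorescence does not prove integration. The full procedure gives independent plants confirmed by Southern blot from about one explant in ten. Since 20 ÷ 0.1 = 200, prepare about 200 clusters and allow them six days with the bacteria.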